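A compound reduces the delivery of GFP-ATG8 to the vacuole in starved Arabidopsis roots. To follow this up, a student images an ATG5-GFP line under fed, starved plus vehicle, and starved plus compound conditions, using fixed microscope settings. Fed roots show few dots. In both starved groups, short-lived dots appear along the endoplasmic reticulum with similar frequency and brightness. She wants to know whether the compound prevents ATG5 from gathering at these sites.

The natural first move is to count the dots and compare their brightness, and the origin of the signal shows why that works here.

Suppose a site holds n molecules, each contributing intensity q, over a background B. Its intensity is I = B + nq. It is detected when nq exceeds some threshold T, which requires n > T/q.

Ambiguity arises when dots vanish. Then n could be zero, or bound molecules could be divided among many sites below the threshold. Separating those possibilities takes membrane fractionation, with an ATG8 lipidation blot to help place the block.

Here, however, the treated roots still form starvation-induced dots. Their sites exceed the threshold, so n = (I − B)/q applies directly. With the same tag and settings, q cancels:

Relative ATG5 per site = (I − B) for compound ÷ (I − B) for vehicle.

She should calculate this from unsaturated images, count dots per area using one threshold, and compare averages per root with confidence intervals. Similar values support the ordinary reading that ATG5 still gathers at these sites. Her question requires no fractionation.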